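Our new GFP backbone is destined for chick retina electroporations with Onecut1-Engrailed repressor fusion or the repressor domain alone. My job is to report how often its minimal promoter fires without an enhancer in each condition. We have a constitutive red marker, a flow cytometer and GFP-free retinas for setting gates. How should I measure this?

Autofluorescence is manageable, because your GFP-free retinas will define the gate.

Measuring background under a broadly acting treatment can be tricky, since a silent construct may miss a rise shared by active ones. This fusion can lift unrelated enhancers about 2- to 4-fold, possibly nonspecifically, so claims of specific induction need an unrelated enhancer for comparison.

You, though, are asking about leakiness, which is exactly what an enhancerless reporter measures. Any effect of the fusion on the bare promoter belongs in your answer.

Electroporate the empty backbone and red marker with each effector, using about four retinas apiece. Report the percentage of red cells that are GFP-positive in each condition.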